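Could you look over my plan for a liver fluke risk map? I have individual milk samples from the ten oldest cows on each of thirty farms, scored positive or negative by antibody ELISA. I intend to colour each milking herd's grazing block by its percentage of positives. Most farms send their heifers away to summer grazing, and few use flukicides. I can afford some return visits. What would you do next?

Hold off colouring the blocks, and spend your visits establishing where infection is acquired. Untreated heifers can apparently stay antibody positive well into adulthood, in large numbers, so your map could assign their summer infections to the home fields.

Recover the numerical readings, add first-lactation cows, and collect faeces. Antibodies waning with age alongside sparse eggs favour carryover. Uniformly high readings with strong coproantigen and several shedders favour adult reinfection. These are unvalidated guides, particularly in milk, so confirm by blood-testing before turnout and retesting the negatives at housing. Flag blocks where cows seroconvert without exposure elsewhere.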